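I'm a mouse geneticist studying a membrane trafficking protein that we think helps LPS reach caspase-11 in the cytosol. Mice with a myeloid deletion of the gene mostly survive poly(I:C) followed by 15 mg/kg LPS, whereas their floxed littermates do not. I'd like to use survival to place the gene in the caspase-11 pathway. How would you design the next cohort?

Your deletion might simply weaken TLR4 signaling, which can remain essential for death at 15 mg/kg even with poly(I:C) on board. Include primed *Tlr4*−/− and *Casp11*−/− controls, and establish the minimum challenge that consistently drives the former to humane endpoints while leaving the latter some protection. Roughly 25 mg/kg in PBS is a tentative guide, so pilot it locally, with follow-up exceeding 48 hours. Hold that dose even if just one in four *Casp11*−/− mice survives. Because TLR4 still speeds death there, cross your line onto *Tlr4*−/− and check that the deletion continues to protect.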